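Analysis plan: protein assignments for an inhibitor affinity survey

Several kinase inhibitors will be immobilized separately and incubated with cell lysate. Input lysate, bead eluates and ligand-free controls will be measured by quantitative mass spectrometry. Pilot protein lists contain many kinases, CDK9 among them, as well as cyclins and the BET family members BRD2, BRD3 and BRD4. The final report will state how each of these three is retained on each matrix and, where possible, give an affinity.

BET proteins enriched together will be treated as putative direct binders pending competition. Annotation from interaction databases would miss inhibitors that occupy bromodomain pockets. Neither recovery of CDK9, which broad-spectrum beads capture anyway, nor absence of a recognizable acetyl-lysine mimic will override this default.

1. We will check each ligand's record. VI16743 and linkable SB203580 enrich all three proteins, as do bisindolylmaleimide X, CTx0294885 and linkable dasatinib more weakly. That evidence is enrichment only, whereas LY294002 also has support from competition and mutagenesis.

2. We will examine BRD2 and BRD3, which lack BRD4's motif for recruiting CDK9-cyclin T. Their enrichment favors bromodomain binding. If they are detectable in lysate but unenriched, while BRD4 accompanies CDK9 and cyclin T, indirect capture will remain a good explanation.

3. Ligand-free beads will define background. Kinase-inactive analogues may retain bromodomain binding, so their binders will not be subtracted.

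4. Where the ligand's record or family-wide enrichment supports it, we will report "putative direct binder, probably through its bromodomains; indirect capture not excluded."

5. We will titrate free ligand, a BET inhibitor, and MgATP or a selective CDK9 inhibitor separately. Free ligand tests only specificity. Loss with the BET inhibitor, combined with retention when CDK9 is displaced, will support direct binding. A curve following CDK9 under kinase-selective competition will support indirect capture.

6. To correct for depletion, we will repeat the pulldown on the vehicle control's flow-through. Using each protein's free-ligand EC50, apparent Kd = EC50 × (second pulldown intensity / first pulldown intensity).

7. We will confirm the site with pocket mutants, including BRD4 Y97A for the first bromodomain and Y390A for the second. On beads that bind both domains, a competitor selective for one can look tens of times weaker, so poor displacement there will not exclude binding.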